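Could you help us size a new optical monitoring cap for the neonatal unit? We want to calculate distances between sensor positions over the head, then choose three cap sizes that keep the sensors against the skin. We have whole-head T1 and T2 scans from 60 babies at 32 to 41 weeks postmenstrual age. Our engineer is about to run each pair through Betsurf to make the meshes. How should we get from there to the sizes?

Secure the scalp surfaces first, since false bumps and dents will distort your distances. Giving Betsurf T2 as well can make neonatal surface errors about twice as large. Instead, split T1 intensities where w0 × w1 × (m0 − m1)² peaks, w being each group's voxel share and m its mean. Fill the mask in all three planes and mesh its boundary. Expect average accuracy like T1-only Betsurf's, with milder extremes. As evidence is sparse, verify both against some traced heads, especially their largest errors. Then measure sensor distances and group the heads by circumference.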